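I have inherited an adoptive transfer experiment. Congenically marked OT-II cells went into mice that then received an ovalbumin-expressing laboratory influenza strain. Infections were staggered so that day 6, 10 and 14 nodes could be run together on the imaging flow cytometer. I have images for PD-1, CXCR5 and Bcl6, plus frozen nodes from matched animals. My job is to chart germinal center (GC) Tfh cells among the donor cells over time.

I could count surface-bright cells with a Bcl6-positive nucleus, but that would merge two stages. On day 6, GCs should still be absent, and PD-1^hi CXCR5^hi donors should have roughly the Bcl6 of their intermediate PD-1+ CXCR5+ neighbors. By day 14, I expect far brighter nuclei in that same gate. Sharing one T cell receptor does not remove this difference.

So I need intensities. I will fix the surface gates and nuclear mask, then export mean Bcl6 for high donors, intermediate donors and naive host cells. I will plot those values and (high − naive) / (intermediate − naive), which should start near 1.

Images of suspended cells cannot show GC structures. I will have the frozen nodes stained for GL7+ IgD-negative areas and request GC B cell counts. Donors go on my GC-Tfh chart only when GCs exist and the ratio is clearly above 1.

Other groups' findings are inconsistent, so I will first check the rise in a few early and late files.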